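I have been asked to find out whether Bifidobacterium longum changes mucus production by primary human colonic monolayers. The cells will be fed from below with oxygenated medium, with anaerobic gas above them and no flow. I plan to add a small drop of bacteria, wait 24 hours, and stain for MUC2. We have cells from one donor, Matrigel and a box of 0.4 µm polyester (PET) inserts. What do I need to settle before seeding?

The membrane comes first. On Matrigel-coated 0.4 µm PET, these cells look healthy in air but develop damaged patches when the gas above turns anaerobic. After a day with even the probiotic Lactobacillus rhamnosus GG, many are dead and few remain attached. I could be staining remnants and calling it mucus loss.

I will start with 8 µm PET carrying a thin, anchored, dried collagen I film, which keeps the sheet intact through that day. I cannot skip the film, because cells on 8 µm PET do not reach confluence without it.

1. I will plasma-treat the PET (100,000 pores/cm²) for 5 minutes and apply 5% aqueous 3-aminopropyltriethoxysilane for an hour. Then I will wash, apply 1% glutaraldehyde for 30 minutes, and air-dry.
2. I will gel 200 µL of neutralized 1 mg/mL collagen I on it in a 12 mm mold for 30 minutes at 37 °C, unmold, dry at 40 °C for at least 5 hours, and rinse with water.
3. I will mount it on an oxygen-impermeable insert, disinfect, rinse, and coat with 1% Matrigel.
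4. The cells get six days submerged and four at the aerobic interface. Throughout the interface stages, they need Advanced DMEM/F12-based medium with 33 ng/mL vasoactive intestinal peptide and Wnt/R-spondin/noggin conditioned medium giving 20 ng/mL Wnt-3a. Withdrawing growth factors reduces viability.
5. Inside an anaerobic chamber, I will add 1,000 colony-forming units in 100 µL and plug the insert. It then returns to a normal incubator with the basal side oxygenated, alongside bacteria-free controls on the same support.

The benefit isn't established for my donor and B. longum, so I will first take both supports through anaerobic culture and 24 hours with my strain. I will compare live-cell coverage over the whole membrane, since the dead fraction of attached cells misses those already lost. Today I am ordering 8 µm PET and collagen for that run.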